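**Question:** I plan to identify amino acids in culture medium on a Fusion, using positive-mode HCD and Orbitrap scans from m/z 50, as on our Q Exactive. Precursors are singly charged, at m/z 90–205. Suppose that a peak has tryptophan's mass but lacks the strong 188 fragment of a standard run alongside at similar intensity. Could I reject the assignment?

**Best answer:** An absent peak counts as evidence only where the instrument could have seen it, and wide scans can be insensitive at one end. Fusions can underdetect fragments past about five times the first mass, probably through transmission losses. For precursors above 250, that argues for starting near 85 and gathering smaller fragments separately, after checking with standards, since labs disagree.

Your heaviest precursor, though, is 205, so everything falls inside the useful span. The missing 188 is real evidence against tryptophan, and you can reject the assignment. Keep starting at 50, which also retains the amino acid fragments at 70, 72 and 84.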